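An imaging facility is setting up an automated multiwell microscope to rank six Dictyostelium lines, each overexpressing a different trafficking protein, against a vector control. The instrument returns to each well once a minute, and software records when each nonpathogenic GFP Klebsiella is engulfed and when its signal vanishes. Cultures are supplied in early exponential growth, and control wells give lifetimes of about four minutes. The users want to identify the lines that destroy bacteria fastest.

The software sees each event only at the next visit, so a recorded lifetime can be off by nearly one interval even with perfect tracking. Suppose a line works k times faster than a control with lifetime T. The time saved is T × (1 − 1/k).

For k = 1.25 and T = 4 minutes, the saving is 48 seconds, less than one interval. Ranking the cultures as supplied could therefore miss a good line. At T = 17 minutes, the same proportional gain saves over three intervals. The most useful change is to increase T, and growth to 2–5 × 10⁶ cells/mL can do so roughly three- to sixfold.

1. Calibrate with vector cells at 0.7, 2, 3.5 and 5 × 10⁶/mL, since this unexplained effect is known from only one amoeba and bacterial pairing. Before screening, adopt the lowest density yielding a 15–20 minute median with normal motility and feeding.

2. Because T depends on density, unequal harvests could produce a false ranking. Cells multiply by 2^(t/d) during time t, so divide the target by that factor when seeding, using each line's own doubling time d.

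3. Rinse cells and bacteria in pH 6 phosphate buffer plus 100 mM sorbitol. Load about one amoeba per three settled bacteria, with controls on every plate.

4. Acquire five planes spaced 3 µm apart for two hours to distinguish fading from defocusing. Use fewer wells per run if that permits 30-second visits. Aim for about 30 bacteria per line in each of eight independent runs.

5. Align tracks at engulfment, censor those ending while still bright, and integrate the Kaplan–Meier curves over 0–75 minutes. Shorter lifetimes give smaller areas, so 100 × control area / line area rises above 100 for faster lines. Runs are the replicates.

Accept a hit only if controls remained slow, scores do not follow harvest density, and phagocytosis and macropinocytosis resemble the control's. Sparse cultures may rank differently.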